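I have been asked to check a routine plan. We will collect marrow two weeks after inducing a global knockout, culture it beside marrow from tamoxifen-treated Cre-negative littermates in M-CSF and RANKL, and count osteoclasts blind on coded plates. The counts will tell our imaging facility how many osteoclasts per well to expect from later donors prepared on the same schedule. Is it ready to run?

The two sets of cells come from different surroundings, and equal plating need not erase that. Acinetobacter from still and shaken starters makes different amounts of biofilm even at matched density. Likewise, life in a mutant mouse may leave marrow able to form extra osteoclasts, even where deleting the gene in culture would do nothing detectable.

That misleads when someone takes the counts as evidence that the gene acts within the precursors. Our facility only needs the yield. Whatever these cells carry over from their donors, the later cells will carry too, so it belongs in the number that I am supplying.

The plan is ready. I will harvest at two weeks, differentiate as usual, and send the mean and spread of osteoclasts per well for each donor group.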